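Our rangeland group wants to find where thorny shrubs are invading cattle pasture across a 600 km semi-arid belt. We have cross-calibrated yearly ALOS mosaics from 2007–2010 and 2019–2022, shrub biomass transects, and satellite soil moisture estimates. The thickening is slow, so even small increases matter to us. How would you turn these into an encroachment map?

A damp later overpass can imitate shrub thickening along an entire swath. Regressing on moisture may not cure this, probably partly because the supplier has already altered swath brightness.

Instead, derive yearly percentage change for all 16 early–late pairs. Within moving windows about four swaths wide, compare swath combinations on their change quartiles and their share of woody pixels exceeding the overall median change. Drop a pair wherever most windows put it outside the 10th–90th percentiles on any measure. Average each period, weighting years by pairs kept, then convert to biomass and difference. Verify against your transects.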